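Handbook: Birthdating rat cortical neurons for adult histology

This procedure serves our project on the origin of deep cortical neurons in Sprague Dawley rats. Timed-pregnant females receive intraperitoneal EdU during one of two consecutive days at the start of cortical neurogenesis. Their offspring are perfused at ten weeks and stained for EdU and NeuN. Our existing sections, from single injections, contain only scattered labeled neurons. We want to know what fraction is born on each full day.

1. Settle on a schedule that litters survive before improving coverage. Dosing every three or four hours catches more S phases, but in mice it can leave nearly every pup stillborn or abandoned.
2. Pilot each 24-hour window in separate dams, because tolerance appears to depend on stage. At 15 mg/kg in ICR mice, four-hour spacing costs about 40% of pups at E10.5–E11.5 and almost all a day later.
3. Begin with four injections of 15 mg/kg, six hours apart. This permits survival in those mice at the later stage, but it is only a starting guess for rats.
4. Record stillbirths and abandonment through weaning, since a normal pregnancy does not guarantee reared pups.
5. If losses are heavy, inject less often. Smaller doses at the same frequency are untested, and handling stress may contribute.
6. Compare newborns with single-injection controls to confirm the gain, which is roughly fivefold in mouse subplate.
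7. In adults, divide EdU/NeuN double-positive cells by all NeuN-positive cells in the layer. Sample several rostrocaudal levels, because coverage varies.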